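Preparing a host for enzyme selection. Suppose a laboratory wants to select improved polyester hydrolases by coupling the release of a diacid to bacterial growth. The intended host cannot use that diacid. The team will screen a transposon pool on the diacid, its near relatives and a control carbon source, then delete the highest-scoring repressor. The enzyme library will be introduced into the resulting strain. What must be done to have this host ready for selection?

The parent cannot use the diacid, so even a barely growing mutant can dominate the scores. A host that barely grows could hide good enzymes. Test the top deletion on free diacid first. If growth is poor, also delete a regulator with a positive target score, nearby catabolic genes and strong enrichment on a relative but not the control, even if that deletion alone does nothing. This gives robust growth in one Ralstonia strain on glutarate, while other hosts need checking. Compare the double with both singles and the parent, and introduce the library only into a demonstrated good grower.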